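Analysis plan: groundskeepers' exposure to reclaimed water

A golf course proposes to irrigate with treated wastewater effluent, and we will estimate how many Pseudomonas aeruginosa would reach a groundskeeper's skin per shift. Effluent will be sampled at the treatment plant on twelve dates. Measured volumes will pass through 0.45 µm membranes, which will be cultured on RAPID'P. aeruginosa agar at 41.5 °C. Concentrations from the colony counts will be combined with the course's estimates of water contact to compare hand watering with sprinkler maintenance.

Exposure is proportional to concentration, so any counting error passes straight into the result. We will base concentrations on colonies that grow a second time when transferred directly onto the agar.

The first growth is insufficient. With treated effluent under these conditions, about a third of presumptive colonies, meaning the blue, green or brown ones, are other organisms. Roughly a quarter of presumptive colonies fail on transfer, and almost all of those failures are among the false positives.

1. Incubate the membranes at 41.5 ± 1 °C for 21 ± 3 hours.
2. Count and pick the blue, green, brown and brown-tinged colonies. Most true P. aeruginosa colonies from effluent have a brown tinge. Accepting only blue or green finds under a tenth of them, whereas including brown finds about 85%.
3. Streak each onto fresh RAPID'P. aeruginosa agar, with no more than eight per plate.
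4. Incubate again at 41.5 ± 1 °C for 21 ± 3 hours, and keep only those that regrow.
5. Divide the number that regrow by the millilitres filtered to obtain colony-forming units per mL.
6. For each date and task, multiply that concentration by the millilitres of effluent contacting the skin per shift. Report the mean and range across dates.
7. Identify any isolate intended for storage, for example by MALDI-TOF mass spectrometry.

The second plating loses very few true colonies and lowers the false positive share to roughly a tenth. The report will state this remaining error and note that the colour reading misses some true colonies.

We will schedule one extra laboratory day for every sampling date and enter only the regrowth counts into the exposure calculation.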